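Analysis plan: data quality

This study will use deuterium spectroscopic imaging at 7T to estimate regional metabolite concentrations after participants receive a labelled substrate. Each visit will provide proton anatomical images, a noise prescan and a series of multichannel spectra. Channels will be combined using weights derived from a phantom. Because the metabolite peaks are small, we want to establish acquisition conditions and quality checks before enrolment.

Recorded noise combines thermal noise with interference near 46 MHz, which proton images do not sample. Lighting electronics may contribute even when switched off normally, so an on/off comparison can miss them. Our reference will therefore be the lighting isolated at its breaker.

Facilities will label this breaker, possibly in the technical room, authorise its use and verify that oxygen monitoring, ventilation, intercom and emergency lighting remain available.

With a phantom loaded, the RF door closed and gain and bandwidth fixed, we will repeatedly acquire transmit-free noise under lights-on, switch-off and breaker-off conditions. We will compare channel spectra, covariance and R, the standard deviation relative to breaker-off. Retained signal-to-noise ratio is 1/R.

Unless switch-off proves equally quiet, all prescans, calibrations and participant scans will use breaker isolation. Participants will be forewarned and monitored, with lighting restored before they leave. Noise exceeding a comparably loaded reference will prompt equipment and door seal checks.

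No typical benefit is established, so we will rely on local measurements, repeated after lighting alterations.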